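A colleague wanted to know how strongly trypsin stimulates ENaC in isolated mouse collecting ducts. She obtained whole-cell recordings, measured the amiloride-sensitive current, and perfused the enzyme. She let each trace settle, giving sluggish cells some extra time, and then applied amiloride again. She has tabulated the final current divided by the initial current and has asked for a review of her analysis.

The endpoint needs changing. Trypsin-stimulated current generally tops out after 3–5 minutes and then falls, so settled traces understate activation. These cells also gain current spontaneously, and the sluggish ones were given longest to do so.

She should repeat the recordings with amiloride washed out and reapplied every two minutes. For each cell, she should divide the amiloride-sensitive current three minutes after trypsin arrives by that one minute before, then subtract the average ratio from identically timed mock exchanges. Because this schedule comes from a single laboratory, she should first confirm her own peak time.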